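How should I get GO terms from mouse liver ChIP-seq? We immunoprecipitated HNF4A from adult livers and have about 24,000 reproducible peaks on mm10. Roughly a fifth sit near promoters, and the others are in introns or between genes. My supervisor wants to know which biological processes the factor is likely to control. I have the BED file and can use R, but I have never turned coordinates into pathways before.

**Best answer**

Use enhancer-gene links where they exist, and give every other peak to its nearest gene. Proximity alone misses enhancers that skip over neighbors. Link catalogs, however, are so patchy that keeping only linked peaks throws away real signal and generally forfeits the improvement.

With all resources on mm10:

1. Give peaks within 5 kb of a transcription start site to the nearest gene.
2. Pool mouse DNase hypersensitive sites and CAGE enhancers across tissues, and subtract the promoter windows.
3. Leave their boundaries alone. Padding them to 1 kb hurts far more often than it helps.
4. Combine all links from direct ChIA-PET contacts, CAGE expression correlations and DNase signal correlations, as available. Allow several targets per enhancer. Merely sharing a CTCF loop doesn't count.
5. **Send every leftover distal peak to the gene with the nearest start site.** This matters most. All 24,000 peaks should end up with a gene.
6. Run Poly-Enrich with this custom map, so that the test accounts for how much sequence each gene received.

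Expect a modest gain with promoter peaks included. Support for this recipe comes from human data, so check it in mouse. Take HNF4A's own GO biological processes with 15–2,000 genes as positives. Draw equally many size-matched negatives, avoiding close relatives of the positives. At FDR < 0.05, count true positives, false positives and false negatives, and average F1 = 2TP/(2TP + FP + FN) over ten draws.

Repeat for public mouse factors and compare against plain nearest-gene assignment with a paired Wilcoxon test. Use identical peak sets, since more peaks raise scores, and confirm on factors you set aside. This check rewards coverage and uses annotations as a proxy, so any claim about one particular target needs stricter evidence from liver.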